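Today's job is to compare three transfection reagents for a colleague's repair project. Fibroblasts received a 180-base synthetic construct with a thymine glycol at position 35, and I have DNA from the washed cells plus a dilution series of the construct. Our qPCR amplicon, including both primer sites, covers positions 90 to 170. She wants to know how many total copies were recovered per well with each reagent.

Seeing thymine glycol makes me stop and think about primer placement. It matters when the Ct has to distinguish repaired molecules from damaged ones. The lesion is a leaky block, so for that purpose I would use non-proofreading Taq and a primer that covers the lesion and ends one base past it.

Here, though, the amplicon runs from 90 to 170, and the damage is at 35. Neither primer touches it, and the polymerase copies the whole target without having to cross it. Repaired and unrepaired molecules should count equally, which is just what a total copy number requires.

I'll keep the existing primers and our usual mix. I'll run the dilution series beside the samples, with no-template wells and DNA from untransfected cells as negative controls. After fitting Ct against log10 copies and checking efficiency, I'll calculate copies = 10^((Ct − intercept)/slope). Then I'll scale for dilution and the share of each extract assayed, and send her the recovered copies per well with the spread among replicates.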